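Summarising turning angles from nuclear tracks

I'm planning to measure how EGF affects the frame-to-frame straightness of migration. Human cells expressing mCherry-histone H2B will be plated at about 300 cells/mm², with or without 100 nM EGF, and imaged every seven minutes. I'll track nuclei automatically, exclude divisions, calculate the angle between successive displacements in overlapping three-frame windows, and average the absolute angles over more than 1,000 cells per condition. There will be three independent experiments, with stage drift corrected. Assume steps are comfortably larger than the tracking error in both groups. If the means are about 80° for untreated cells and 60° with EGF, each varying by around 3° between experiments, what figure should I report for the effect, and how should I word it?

Absolute angles run from 0° for straight travel to 180° for reversal, with random directions averaging 90°. They discard handedness, so steady curving and irregular wandering could give the same mean. That would matter for a question about left or right bias, but either kind of turn is a departure from straightness, which is what you are measuring. Signed angles would cancel and hide your effect.

Report the 20° reduction. Use the three experiments as replicates, since overlapping windows are not independent. If 3° is the between-experiment standard deviation, an unpaired 95% confidence interval is roughly 13° to 27°. If the conditions were run side by side, calculate it from the three paired differences instead.

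You could write: “EGF increased frame-to-frame straightness, reducing the mean absolute turning angle between successive seven-minute steps from 80 ± 3° to 60 ± 3°, a decrease of 20° (mean ± SD of three independent experiments, more than 1,000 cells per condition; 90° corresponds to random turning).”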